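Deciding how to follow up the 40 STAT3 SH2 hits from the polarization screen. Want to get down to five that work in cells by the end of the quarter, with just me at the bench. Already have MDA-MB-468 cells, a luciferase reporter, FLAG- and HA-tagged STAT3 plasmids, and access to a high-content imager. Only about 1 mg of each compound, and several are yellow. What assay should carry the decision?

I'd let the STAT3 luciferase reporter carry the decision, provided you pair it with a counterscreen. It's the only one of your options that lets one person get dose responses on 40 compounds quickly. Co-IP is too slow and noisy for ranking, and tagged STAT3 can associate without the phosphotyrosine interaction you're targeting.

Make 10 mM DMSO stocks, about 250 µL each at a molecular weight of 400, and freeze aliquots. First read the compounds at your polarization wavelengths and check the original total intensities, since the yellow ones may have scored through fluorescence or quenching.

MDA-MB-468 cells have constitutively active STAT3, so you needn't stimulate them. Transfect in bulk, replate into 96-well plates, and test six threefold dilutions from 30 µM in duplicate on two days, keeping DMSO at 0.3%. Treat for six to eight hours to limit toxicity, and wash before lysis to remove colored compound. Run parallel plates with constitutive firefly luciferase, which catches enzyme inhibitors that Renilla would miss. Use ruxolitinib or STAT3 siRNA to establish the window, and if it's small, try stimulating with IL-6 or oncostatin M.

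Take the best ten, ideally with fivefold selectivity over the counterscreen, into blots for pY705 and total STAT3 after about two hours. An SH2 blocker should reduce phosphorylation by preventing receptor recruitment. JAK inhibitors will too, so favor compounds that spare interferon-gamma-induced pSTAT1. Confirm the finalists by SOCS3 qPCR and check their identity and purity by LC-MS, with FLAG/HA co-IP as supporting evidence.

If transfection proves erratic, make nuclear pY705 staining on the imager your primary assay. It gives you cell counts too, but needs compound-only wells to catch fluorescence. Allow two weeks for setup, three for screening and four for confirmation, and reorder promising compounds as soon as they emerge.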